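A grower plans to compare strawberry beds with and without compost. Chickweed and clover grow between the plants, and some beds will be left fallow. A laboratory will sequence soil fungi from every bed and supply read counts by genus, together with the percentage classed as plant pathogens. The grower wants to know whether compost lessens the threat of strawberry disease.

Question 1. Would a lower percentage answer the grower?

Not by itself. The category pools fungi that attack any plant, and one taxon can account for most of a change. This is known from outdoor grass pots, and has to be checked for these beds. Here such a taxon might live on clover.

Question 2. What should be done before explaining a difference?

Identify the most abundant members and which of them respond to compost. Fit the model again with the dominant responder left out, and present both estimates. Judge how far the effect shrinks, since a larger P value alone doesn't show that it has gone. Check the leading fungi's identities and recorded hosts, keeping generalists among the possible strawberry pathogens.

Question 3. Suppose the difference fades without one fungus, which is missing from fallow beds. What follows?

The difference is mostly that fungus's response. Its absence from fallow beds doesn't reveal its host, because cover, moisture and weeds can also differ. If it is a known strawberry pathogen, the result matters to the grower. If its host is unclear, look for infection in strawberries and weeds separately before advising either way.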